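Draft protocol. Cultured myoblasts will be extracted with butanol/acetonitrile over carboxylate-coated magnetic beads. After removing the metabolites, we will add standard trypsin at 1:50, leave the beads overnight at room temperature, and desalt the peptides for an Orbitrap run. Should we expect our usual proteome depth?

Comments. You are digesting a deposit, and reagents often underreport what they must burrow to reach. Antibodies similarly miss cells inside nematode larvae whose cuticle remains impermeable. If your aggregate excludes trypsin, expect fewer proteins, even with tidy cleavage.

On unmodified silica, overnight room-temperature digestion finds 20–25% fewer proteins than rapid trypsin at 60 °C, while looking best on missed cleavages. The cause is unproven and your coating may behave differently, so check.

1. Prepare eight equal samples, and digest four as written.
2. Give four heat-stable trypsin at 1:10 in rapid buffer, shaking at 1,000 rpm and 60 °C for 40 minutes.
3. Keep the method with better identifications, coverage and reproducibility, even if it misses more cleavages.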